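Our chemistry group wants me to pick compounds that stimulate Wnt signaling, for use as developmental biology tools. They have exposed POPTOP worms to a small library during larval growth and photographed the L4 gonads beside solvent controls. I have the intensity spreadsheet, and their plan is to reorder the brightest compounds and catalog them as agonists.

What would a LIT-1 blocker look like in this spreadsheet? It could sit near the top. Genetic loss of that activator makes the L4 gonad two to three times brighter, and the multicopy reporter can increase along with nuclear POP-1. We could end up cataloging an antagonist as an agonist.

I don't know that compounds will mimic mutants, and labs disagree about this response anyway. I'll check by running a lit-1 mutant and sys-1 RNAi in our solvent conditions, dividing background-subtracted intensities by those of matched controls.

Most of my effort belongs in the follow-up. For every bright compound, I'll image GFP::POP-1 in the gonad and count seam cells, starting exposure early enough to cover their divisions. Crowding of POP-1 into nuclei, together with counts under 16 per side, would suggest reduced signaling. I'll also divide posterior by anterior nuclear GFP::POP-1 in seam sisters. About 0.75 is normal, and a drift toward 1 means lost asymmetry.

Seam evidence is indirect, so unless fate and localization agree, my catalog entry will simply read "increases POPTOP."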